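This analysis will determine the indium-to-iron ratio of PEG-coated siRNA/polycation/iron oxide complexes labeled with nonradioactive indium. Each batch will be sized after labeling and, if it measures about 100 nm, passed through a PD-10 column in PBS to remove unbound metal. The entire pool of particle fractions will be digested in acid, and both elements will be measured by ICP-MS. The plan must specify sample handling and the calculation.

The pool will go directly to digestion. Complexes of this kind leave a PD-10 in PBS with a micron-scale population alongside the main one. When they are destined for injection, that calls for 0.22 µm filtration and a dose based on the concentration measured afterward. Here the whole pool is dissolved, and digestion destroys particles of every size. A filter would only discard some of the material whose composition is wanted.

Each pool will be transferred completely to a digestion vessel, digested until no solids remain, and brought to a known volume. A PBS blank will receive the same treatment. Indium and iron will be quantified against acid-matched standards, with blank subtraction and correction for any separate dilutions.

The molar ratio is the indium mass concentration divided by 114.82, over the iron mass concentration divided by 55.845, with both concentrations in the same units. Dilution on the column affects both particle-bound elements equally and cancels. One ratio will be reported for each batch, from its complete, unfiltered pool.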